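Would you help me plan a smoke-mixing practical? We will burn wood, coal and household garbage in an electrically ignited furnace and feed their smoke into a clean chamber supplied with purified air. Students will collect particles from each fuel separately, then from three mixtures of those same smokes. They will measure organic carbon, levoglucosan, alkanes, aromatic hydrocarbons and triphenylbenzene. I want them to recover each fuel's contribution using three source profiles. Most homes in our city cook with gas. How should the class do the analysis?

Your three profiles are the right source list. Trouble with a small omitted source arises in settings such as Kathmandu Valley winter air, where gas is burned locally. There, removing gas from a multi-marker fit raises the garbage estimate by about half while barely altering the fit statistics. Your chamber receives purified air and your furnace is lit electrically, so the city's cooking gas contributes nothing to these mixtures. The class can use standard chemical mass balance, which treats each marker as the sum of contributions from the fuels.

1. Collect a chamber blank, the three single-fuel samples and the mixtures, flushing between runs. Record the air volume drawn through every filter.

2. Measure organic carbon and the same markers on all filters. Subtract the blank, convert to air concentrations and assign measurement uncertainties.

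3. Build each fuel's profile by dividing its marker concentrations by its organic carbon concentration. Use the same dilution and temperature for the single-fuel samples and mixtures, so that they are comparable.

4. For each marker in a mixture, write C = aW + bK + cG. Here C is the measured marker concentration, and W, K and G are the unknown carbon concentrations from wood, coal and garbage. The coefficients a, b and c are that marker's ratios in the three profiles.

5. Solve the equations together by weighted least squares, giving less weight to markers with greater measurement or profile uncertainty. Read the usual residuals and compare the sum of the three contributions with measured organic carbon.

6. Divide each contribution by the mixture's measured organic carbon to obtain its share, and have students report it with the uncertainty from the fit.

Write the practical around wood, coal and garbage, and run it as you proposed, with no gas profile or additional gas comparison.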